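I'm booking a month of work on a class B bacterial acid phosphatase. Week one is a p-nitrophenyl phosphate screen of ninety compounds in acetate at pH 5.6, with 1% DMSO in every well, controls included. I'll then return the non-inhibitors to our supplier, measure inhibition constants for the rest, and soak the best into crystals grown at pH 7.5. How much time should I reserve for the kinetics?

Solvent effects would be most people's first concern, but your matched DMSO controls account for those.

What affects the calendar is that you make an irreversible cut under one condition and use the survivors under another. When an effect depends on its surroundings, the first stage can remove exactly what the last stage needs. Later work never exposes the mistake, because it examines only what was kept.

Your cut falls at pH 5.6, and your soaks are nearly two units higher. Acid phosphatase inhibitors can look several times weaker at the acidic optimum than at pH 8, and a ligand can even switch from stimulating to inhibiting as the pH rises. That switch is thinly documented, with no established cause or crossover point. Your hit list may therefore be too short, and so may any booking based on it.

Extend the first stage, and test all ninety at pH 5.6, 7.5 and 8 before returning any. Begin with a day for linear time courses, adding enzyme or time wherever activity is low. Screen at 100 µM, quench in NaOH, and express each blank-corrected rate relative to vehicle at that pH. Book the kinetics once you have counted the hits, allowing for a Km measurement at each pH and a substrate and inhibitor series wherever a hit inhibits. Send back only the compounds that fail to inhibit in all three buffers.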